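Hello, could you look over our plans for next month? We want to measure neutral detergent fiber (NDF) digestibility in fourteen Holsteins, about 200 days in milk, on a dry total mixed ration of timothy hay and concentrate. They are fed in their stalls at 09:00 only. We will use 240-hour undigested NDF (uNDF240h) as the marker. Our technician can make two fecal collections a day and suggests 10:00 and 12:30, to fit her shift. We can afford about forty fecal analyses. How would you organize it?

I would move both collections. They fall within four hours of feeding, when fecal uNDF240h is usually at its lowest, so averaging them could still understate digestibility by roughly one to three points.

Collect at 21:00 and again at 09:00 as the next ration is delivered, for three days. The marker is near its peak at 12 hours and back near its trough at 24, so the pair should straddle the daily mean. If evenings are impossible, a single 17:00 sample, eight hours after feeding, is preferable to your proposed pair.

Combine equal dry weights into one evening and one morning pool per cow, making twenty-eight analyses. Analyze that week's ration too. With everything on a dry matter basis, calculate 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. Average each cow's two percentages. Their difference approximates her daily range.

This timing advice is only lightly tested, so spend some spare analyses on full-day composites from five cows, sampled every three hours. If your pairs fall consistently on one side of those, adjust the hours.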